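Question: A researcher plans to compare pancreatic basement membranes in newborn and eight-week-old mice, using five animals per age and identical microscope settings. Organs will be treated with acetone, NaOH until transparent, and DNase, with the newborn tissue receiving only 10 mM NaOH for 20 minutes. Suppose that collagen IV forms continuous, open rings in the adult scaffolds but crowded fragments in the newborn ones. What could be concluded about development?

Model answer: Both groups are observed only after a major component has been withdrawn, and they may differ in how well they tolerate its loss. In any such comparison, a difference in sturdiness can pass for a difference in original structure, because the weaker specimen deforms during preparation.

The withdrawn component here is the cells. Newborn pancreatic scaffolds collapse and their basement membranes become discontinuous even with this short, dilute treatment, probably because immature matrix requires cellular support. The result would therefore exaggerate any age difference. It would show that the two ages yield different scaffolds, but not that basement membranes are fragmentary at birth and join up later.

To learn their real arrangement, the researcher must stabilize the newborn matrix before removing its cells. Freshly dissected organs should be agitated for 5 minutes at room temperature in fresh 5 mM EDC in 0.1 M MES, pH 4.7, and rinsed before the acetone. This brief crosslink preserves lobules and basement membranes yet lets the cells be cleared. Native tissue and scaffolds made with and without EDC should be compared at both ages. Fragmentation that is absent from native and crosslinked newborn samples should be attributed to the preparation.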